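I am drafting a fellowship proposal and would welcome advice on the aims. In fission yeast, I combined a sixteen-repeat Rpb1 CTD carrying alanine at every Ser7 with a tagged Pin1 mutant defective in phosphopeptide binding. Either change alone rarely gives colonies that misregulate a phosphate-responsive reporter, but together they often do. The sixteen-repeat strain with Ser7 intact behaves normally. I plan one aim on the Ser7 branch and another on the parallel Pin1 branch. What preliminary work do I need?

A proposal written today could devote two aims to what is really one pathway. Your CTD has sixteen of the native 29 repeats, and that extra mutation can create synergy despite a normal-looking control.

The essential preliminary experiment is the double mutant at native length. Synthesize the fully substituted 29-repeat array and integrate it at rpb1. Matching Ser7 single mutants at the two lengths would settle nothing, so score all eight combinations of length, site and Pin1 genotype in biological replicates.

At each length, take single-mutant frequencies a and b. Assuming negligible background, compare the double with a + b − ab for independence and max(a, b) for epistasis, showing uncertainty. Add a second phenotype, tagged wild-type Pin1 with each array, and a sensitized background to expose effects of shortening.

If the full-length double is epistatic, propose one aim on the shared pathway and another on buffering by length. If synergy persists, your aims are reasonable, although two partial defects in one pathway remain possible. There is too little precedent to predict which you will see.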